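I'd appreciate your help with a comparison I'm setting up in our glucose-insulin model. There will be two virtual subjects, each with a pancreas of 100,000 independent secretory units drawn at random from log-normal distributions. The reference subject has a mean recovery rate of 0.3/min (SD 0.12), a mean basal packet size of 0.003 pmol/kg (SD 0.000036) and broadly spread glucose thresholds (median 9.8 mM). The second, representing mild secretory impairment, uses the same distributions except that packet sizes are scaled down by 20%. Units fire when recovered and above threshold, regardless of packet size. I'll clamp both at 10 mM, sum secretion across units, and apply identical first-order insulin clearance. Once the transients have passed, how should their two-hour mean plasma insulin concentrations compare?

Under your clamp, each unit with a threshold below 10 mM fires repeatedly at a pace set by its recovery rate. That is just over half the units in either subject. Packet size affects neither recruitment nor timing, and the clamp prevents glucose from rising to compensate, so secretion scales directly with packet size. First-order clearance preserves that proportion in plasma.

If the comparison came out wrong despite a perfect clamp and identical clearance, the unseen step would be the random draw: one pancreas might have received unusually productive units. Your distributions leave little room for that. Packet sizes vary by only 1.2% and recovery rates by 40%, so no handful of outliers can dominate about 50,000 active units. Including variation in how many fall below the clamp level, I estimate roughly 0.4% sampling error in each total and 0.5% in their ratio. The imposed 20% difference is dozens of times larger. Initial synchronous firing could also colour an average, but differing recovery rates disperse it, and you are excluding the transients.

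Expect the impaired subject's two-hour mean insulin to be 80% of the reference value, or 20% lower. Independent draws should usually give a ratio of about 0.79 to 0.81. If you reuse the same units and random sequence, changing only packet size, it should be 0.80 essentially exactly.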